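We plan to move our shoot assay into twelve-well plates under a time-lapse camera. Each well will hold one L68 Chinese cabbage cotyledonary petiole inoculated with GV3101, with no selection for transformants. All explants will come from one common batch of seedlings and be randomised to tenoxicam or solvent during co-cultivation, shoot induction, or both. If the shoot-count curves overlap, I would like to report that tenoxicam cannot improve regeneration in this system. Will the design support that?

Randomise at sowing, and add an arm germinated for 4–5 days on 50 µM tenoxicam, with its own solvent control and no later exposure. That treatment gives inoculated L68 roughly 40% more shoots, a partial rescue, whereas this concentration achieves nothing in co-cultivation or induction. Your present curves could overlap perfectly and your conclusion still be wrong, however precise the camera. Have each well scored for transgenic shoots as well as total shoots. Base the regeneration claim on all three stages, and use the compound for transformation if it yields more independent transformants than solvent.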